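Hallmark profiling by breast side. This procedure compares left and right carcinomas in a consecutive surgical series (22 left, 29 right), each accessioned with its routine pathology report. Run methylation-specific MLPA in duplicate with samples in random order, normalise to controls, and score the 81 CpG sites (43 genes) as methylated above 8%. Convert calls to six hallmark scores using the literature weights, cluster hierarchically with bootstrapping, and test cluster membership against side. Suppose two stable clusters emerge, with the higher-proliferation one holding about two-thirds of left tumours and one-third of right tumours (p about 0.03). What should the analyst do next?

Your split corresponds to roughly 15 of 22 left tumours and 10 of 29 right tumours in the higher-proliferation cluster, an odds ratio of about four with a wide interval. Random run order makes a batch explanation unlikely, and bootstrapping supports the grouping, but neither tells you what the clusters represent.

The main alternative is that they reflect familiar tumour classes. Breast cancer methylation varies with oestrogen receptor status, grade and histological type, and a consecutive series of 51 does not guarantee that these are balanced between sides. The imbalance would have to be substantial and closely tied to cluster membership to explain the whole association, but just a few extra high-grade or luminal B-like tumours on the left could weaken it appreciably. There is no strong reason to expect that imbalance, and you already hold the reports needed to check it.

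A second concern is how the scores are built. Tumour cell content can move a site across the 8% threshold, and the same genes contribute to several hallmarks, so two stable clusters could simply represent more and fewer methylated calls. Cellularity is unlikely to differ systematically by side, so this threatens the proliferation label more than the association itself.

Your next step should be to link the pathology reports to the profiles and tabulate receptor and HER2 status, grade, histological type, size, nodal status and age against both side and cluster. Use Ki-67 or mitotic score to check the proliferation label, and cellularity where it is recorded. Then estimate the side effect with stratification or a small logistic model, using only one or two covariates at a time and watching the odds ratio more than the p-value. If it shrinks towards one, case mix is the likely explanation. If it holds, report an exploratory association with side and test the fixed scoring and cluster assignment in an independent series.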